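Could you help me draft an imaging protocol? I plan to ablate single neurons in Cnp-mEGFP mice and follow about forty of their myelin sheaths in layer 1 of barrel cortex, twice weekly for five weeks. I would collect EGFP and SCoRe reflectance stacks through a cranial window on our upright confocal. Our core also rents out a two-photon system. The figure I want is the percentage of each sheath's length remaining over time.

Before you take any baselines, use a pilot animal to find out whether the gaps in degenerating sheaths contain membrane. Most of these sheaths outlive their axons, and they can come to resemble rows of bright fragments. Thin, faint membrane may still link the fragments, and subtracting every dark stretch would score it as lost myelin. Confocal imaging may miss links that two-photon shows, although the evidence is limited and qualitative.

1. Choose a few fragmented sheaths and some healthy neighbors. Image them at your normal confocal settings, then with more power or more averaging, which might be all you need.

2. Compare the signal in each gap with nearby background. Accept a connection only if a thin strand follows the sheath's course in individual slices, because blur and crossing processes also brighten gaps.

3. If you find no connections, take those same sheaths to the core's two-photon system. A workable setup is 920 nm excitation (950 nm if you need to avoid exciting mCerulean), a 20×, 1.0 NA objective and 1.5 µm z-steps. Move the experiment there only if it adds meaningful length. Otherwise stay on the confocal, as some gaps may be real.

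4. Fix the chosen settings for every session, including baseline, and select sheaths that run parallel to the pia.

5. Trace EGFP on eight-slice projections. Do not use SCoRe to decide that a sheath is gone, since reflectance drops most steeply on the first day while membrane EGFP persists.

6. Inspect each gap, count any dim connection as sheath, and subtract only signal-free breaks longer than 1.5 µm. Expect real shortening on either instrument, with most sheaths gone in about a month.

7. Plot 100 × current length / baseline length. For sheaths with gaps you cannot resolve, present the summed length as a lower bound and put the end-to-end span beside it.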